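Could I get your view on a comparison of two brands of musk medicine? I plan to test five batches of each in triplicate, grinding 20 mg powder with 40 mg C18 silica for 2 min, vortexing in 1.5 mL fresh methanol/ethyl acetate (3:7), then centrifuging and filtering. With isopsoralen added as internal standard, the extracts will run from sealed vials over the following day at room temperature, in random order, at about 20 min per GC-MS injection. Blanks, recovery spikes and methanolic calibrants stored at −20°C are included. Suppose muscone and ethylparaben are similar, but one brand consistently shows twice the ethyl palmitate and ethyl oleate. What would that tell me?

I'll start with the powder. Brief grinding should lose little of these high-boiling compounds, and methanol/ethyl acetate readily takes fatty esters off C18, leaving little in the pellet or filter. One brand would have to retain half its esters while releasing muscone normally, which seems unlikely and should show in the recovery spikes.

Next I wonder whether the solvent could make or destroy them. Ethyl acetate could donate ethyl groups to sample lipids, and methanol could convert ethyl esters to methyl esters. Both reactions need a catalyst, such as strong acid, base or active lipase, to get far at room temperature. In a fresh, filtered, nearly neutral extract, I would expect far too little conversion for a twofold difference. Substantial exchange would also produce methyl esters and values that drift with time.

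Then the vials wait, with thirty injections taking ten hours before controls. They are sealed, any evaporation concentrates isopsoralen along with the analytes, and these compounds should be stable for a day. Random order would turn residual drift into scatter instead of a consistent brand difference. Reinjecting an early vial at the end would confirm this.

I would conclude that one brand really contains about twice as much ethyl palmitate and ethyl oleate. That points to different ingredients or manufacture, such as fatty raw materials, excipients or processing with ethanol. It would not by itself show more musk, authenticity or better quality, especially as the muscone contents are similar.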